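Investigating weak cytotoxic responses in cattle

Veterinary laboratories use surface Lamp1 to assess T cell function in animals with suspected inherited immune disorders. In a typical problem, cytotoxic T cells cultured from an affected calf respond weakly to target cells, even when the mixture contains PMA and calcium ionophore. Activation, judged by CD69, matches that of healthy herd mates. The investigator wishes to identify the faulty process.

Measure Lamp1 with the drugs alone, and subtract it from Lamp1 with drugs plus targets. The remainder depends on integrin-mediated contact, which bypassing the TCR cannot supply. Failed rescue therefore need not mean faulty granules, even when CD69 and centrosome polarisation are normal. If only the remainder falls, test conjugation, adhesion and integrin pulling first. If the drugs-only response falls, suspect secretion. Evidence is largely murine and varies between laboratories, so confirm that healthy bovine cells respond measurably to drugs alone and that integrin blockade reduces their remainder.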